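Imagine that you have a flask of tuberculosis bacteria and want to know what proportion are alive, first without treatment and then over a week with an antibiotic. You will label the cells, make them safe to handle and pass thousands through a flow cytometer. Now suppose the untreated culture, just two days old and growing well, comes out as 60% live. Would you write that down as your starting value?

Many of you would, and you would cite the waxy wall or the fixative. Yet young *M. tuberculosis*, stained with calcein violet-AM and Sytox green and fixed afterwards, reads about 90–95% calcein-only. The figure applies to chemostat-derived H37Rv in shaken CMM Mod2, and it is your working expectation for other strains and media.

So give the cells both dyes for an hour, at 37°C in darkness, and only then pellet and fix them. Let controls draw your gates. Unstained cells show where calcein positivity begins. Stained young, untreated cells show how much Sytox signal belongs in the live gate. Stained heat-killed cells show where the dead lie.

Watch the calendar too. After about four days the calcein-only share drops, chiefly as cells turn double-positive, even while colony numbers are climbing. Every treated sample therefore needs an untreated partner of the same age, along with colony counts, because a fluorescent cell need not grow.

As for your 60%, set it aside. Inspect the gates, confirm the culture's age, look for clumps, and stain again with fresh dye before adding any antibiotic.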